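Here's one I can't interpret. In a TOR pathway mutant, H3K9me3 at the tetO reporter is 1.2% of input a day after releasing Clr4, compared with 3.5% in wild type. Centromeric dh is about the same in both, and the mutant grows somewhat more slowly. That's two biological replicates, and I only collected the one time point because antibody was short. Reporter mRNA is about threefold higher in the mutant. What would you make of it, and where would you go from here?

The mutant probably does have weaker heterochromatin at the reporter, since threefold less H3K9me3 and threefold more mRNA agree. What you can't yet say is whether it loses the mark faster or had less before release. Normal dh argues against a global defect or a failed IP, but RNAi continually restores methylation there, so it can hide a maintenance problem. Slower growth should mean less dilution of the mark, so if anything it understates the effect. With two replicates, I'd trust the direction more than the size.

I'd consider these explanations, in this order:

- Maintenance is weaker, through more Epe1 activity or histone turnover. You'd see equal starting levels and a steeper decline. Rescue by epe1Δ would show that the loss requires Epe1.
- The starting domain is smaller, perhaps because altered TOR signalling lowers TetR-Clr4 expression. Check the fusion by western, and if it's low, match expression before comparing decay.
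- The reporter is more strongly transcribed in the mutant, which erodes the mark. Compare mRNA in both backgrounds without the tether, and normalise to those levels.

Before spending more antibody, run RT-qPCR, or flow if the reporter is fluorescent, at 0, 6, 12, 24 and 48 hours after release. Use three independent cultures in log phase, include an unreleased control, and plot against doublings. Check two reference genes, since TOR mutants can shift the usual ones. Fix and freeze ChIP pellets at every point so you can choose among them later.

Then spend the antibody on time zero and the most informative later point, in both strains from the same experiment. Time zero matters most, because tethered Clr4 can keep mRNA fully repressed despite different amounts of methylation. Compare the fraction retained, with dh and act1 measured from each IP. Similar retention from a lower start means establishment, while lower retention from a similar start means maintenance.

If the antibody won't stretch, H3K9me2 is a reasonable way to follow the domain, though it can persist when H3K9me3 and silencing are lost.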